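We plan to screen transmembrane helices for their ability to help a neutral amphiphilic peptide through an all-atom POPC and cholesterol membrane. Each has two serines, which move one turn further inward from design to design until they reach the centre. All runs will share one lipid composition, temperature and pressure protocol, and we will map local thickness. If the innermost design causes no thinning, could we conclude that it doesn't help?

Most people would first ask whether the thickness baselines are comparable, but your matched membranes take care of that. I would ask instead whether a helix can succeed without producing the sign you are watching for. Whenever a signal involves a process beyond the effect itself, its absence may mean only that this process failed. In kidney tubule chips, some compounds kill cells without raising the injury marker KIM-1 in the outflow, possibly because they hinder its shedding.

For your signal to appear, a disturbance in the core must also pull the membrane surfaces inward. The innermost serines may be too far from the headgroups to do so, and you could drop a useful design. Treat that as a suspicion, since the evidence comes from coarse-grained models, and results vary among labs.

So no, you could conclude only that it doesn't thin the membrane. Deep polar residues can ease passage by lowering tail density at the midplane, which both thickness and hydration can miss. Count tail carbons there as well as water, and compare with polyleucine. A region within 2.0 nm of the helix laterally and 0.5 nm of the centre vertically is a starting point, to be rechecked for your model. Keep the innermost design on the shortlist, and settle the matter by comparing its crossing free-energy barrier with that of the design that thins most.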